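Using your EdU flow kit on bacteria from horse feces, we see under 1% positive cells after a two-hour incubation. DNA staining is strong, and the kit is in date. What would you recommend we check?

The likeliest cause is that the bacteria aren't replicating much during the incubation. Horse hindgut bacteria are largely strict anaerobes and many grow slowly, while strong DNA staining only shows that cells are present. Use feces within about 30 minutes, kept warm and sealed, and incubate anaerobically at 37 to 38°C in pre-reduced medium. Buffer or diluted fecal extract alone may be too poor to support replication, so start with sterile extract mixed 1:1 with BHI broth, plus a little cellobiose. That ratio suits mouse feces and may differ for horses, so compare 0, 25, 50, 75 and 100% broth and use the least that labels about as well as pure broth. The result then reflects replication potential in that medium. Avoid adding thymidine, which competes with EdU. Compare two, four and eight hours at 10 and 50 µM EdU, keeping the shortest that works, because longer incubations shift the community.

Next, check permeabilization. The standard saponin step is designed for mammalian cells, and a DNA stain can enter bacteria that the click reagents reach poorly. After fixation, try 50% ethanol for at least 30 minutes, adding lysozyme if needed at about 1 mg/mL for 10 to 15 minutes. The click reaction can also fail in an in-date kit, so make the ascorbate additive fresh, discard any stock that has browned, and use the cocktail within 15 minutes. Wash the cells well first, as EDTA and sodium azide interfere.

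Plant debris may also be inflating your total count and hiding dim positives. Filter, remove fibers with a brief slow spin, trigger on the DNA stain and set the gate on a clicked no-EdU sample. A far-red dye helps with much of the autofluorescence, although chlorophyll also emits there.

The quickest way to separate these is to label growing E. coli for 30 minutes, fix it, and click it both alone and mixed into your fixed sample. Failure alone points to the reagents, permeabilization or detector settings. Failure only in the mixture means fecal material is interfering. If both work, concentrate on the medium and incubation, then try lysozyme.

Some gut bacteria lack the uptake or thymidine kinase needed to use EdU, so even a good run will label only part of the community. If yours stays near 1%, BONCAT uses the same click chemistry to detect protein synthesis and generally labels more taxa.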